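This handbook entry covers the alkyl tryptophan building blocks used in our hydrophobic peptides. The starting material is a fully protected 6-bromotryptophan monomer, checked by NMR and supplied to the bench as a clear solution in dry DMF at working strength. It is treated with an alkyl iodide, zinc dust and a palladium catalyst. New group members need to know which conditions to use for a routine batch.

Use neat anhydrous DMF. DMSO is added when a hydrophobic peptide dissolves poorly and therefore risks stalling and debromination, but this monomer is fully dissolved.

1. Degas the solution with argon for 30 minutes to protect the catalyst.
2. Combine dry, activated zinc (4.4 equivalents), Pd(amphos)2Cl2 (10 mol%), DMF, iodide (four equivalents) and finally substrate under argon, because moisture destroys the organozinc.
3. Purge, seal and stir vigorously at 40 °C for 24–48 hours to keep the zinc suspended.
4. Integrate product, bromide and debrominated material separately, since conversion includes bromine loss.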